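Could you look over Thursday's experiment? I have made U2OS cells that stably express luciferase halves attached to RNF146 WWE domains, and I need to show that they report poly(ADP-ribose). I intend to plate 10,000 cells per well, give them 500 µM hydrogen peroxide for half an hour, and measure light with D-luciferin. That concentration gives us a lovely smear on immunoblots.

Drop the peroxide to 50 µM, or 25 µM for extra margin. This reporter's half-hour response grows between roughly 12.5 and 50 µM, and stronger treatment suppresses luminescence. Your blotting dose could therefore persuade you to discard a good line.

On the same plate, treat matched cells carrying the nonbinding R163A mutation in the WWE domain of the N-terminal half. For each line, divide mean treated light by mean vehicle light. If the sensor increases while the mutant holds steady, you are detecting poly(ADP-ribose). If both decrease, the treatment is disturbing the readout, so go lower.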